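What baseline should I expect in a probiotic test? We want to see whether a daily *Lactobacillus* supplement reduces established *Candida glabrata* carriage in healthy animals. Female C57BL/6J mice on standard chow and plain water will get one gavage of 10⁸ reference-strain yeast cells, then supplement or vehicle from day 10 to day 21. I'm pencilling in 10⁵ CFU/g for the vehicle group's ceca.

Best answer: A removal experiment assumes that the target would otherwise stay. When that target is an outsider in a fully populated habitat, it may already be rare or on its way out, leaving a treatment little to remove.

Your vehicle mice retain all their bacterial competitors. If they lose the yeast unaided, both groups will be blank and a useful probiotic could look worthless. Antibiotics would lift the baseline, but you would no longer be testing a healthy gut.

Pencil in about 10³ CFU/g, provisionally. Untreated mice can sustain that for three weeks, going by one facility's results. Elsewhere, for unexplained reasons, the yeast can be undetectable by day 6, before your treatment even starts.

Run several cages of yeast-only mice first, on plain water, with saline controls kept apart. Plate stool undiluted about twice weekly, and ceca on day 21. At that baseline, 0.1 mL from 50 mg in 1 mL yields just five colonies, so use less buffer or extra plates. Start the probiotic test only if controls stay negative and most mice hold a plateau to the end, then compare the proportion of carriers as well as counts.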